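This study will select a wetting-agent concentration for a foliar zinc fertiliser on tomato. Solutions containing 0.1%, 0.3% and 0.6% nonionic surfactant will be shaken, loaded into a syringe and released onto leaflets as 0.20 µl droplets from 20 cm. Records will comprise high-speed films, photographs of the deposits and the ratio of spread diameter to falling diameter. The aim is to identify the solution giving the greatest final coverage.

Selection will rest on settled wetted area at matched liquid volume, height and elapsed time. For glyphosate pipetted onto hairy Ageratum conyzoides, raising organosilicone from 0.25% to 0.75% increases area but reduces the diameter ratio. Should our solutions behave similarly on tomato, the ratio would select the wrong one.

Beforehand, about 20 droplets each at 0.1% and 0.6% will be inspected for bubbles and compared with 0.726 mm, the diameter of a 0.20 µl sphere. A mismatch without bubbles will prompt a scale check and batch weighing. If bubbles appear, we will first try gentler loading and remeasure at a weighed volume. If the working spray also contains them, we will retain those droplets and report area per microlitre.

A grower reading this might ask, "What makes the ratio go the wrong way, and does your plan fail if you're mistaken?"

Air enlarging the falling droplet is the best explanation, although wetting after impact could contribute. Final area captures coverage in either case, and the inspection is needed anyway because bursting bubbles can widen deposits. We will inspect, then select by area.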